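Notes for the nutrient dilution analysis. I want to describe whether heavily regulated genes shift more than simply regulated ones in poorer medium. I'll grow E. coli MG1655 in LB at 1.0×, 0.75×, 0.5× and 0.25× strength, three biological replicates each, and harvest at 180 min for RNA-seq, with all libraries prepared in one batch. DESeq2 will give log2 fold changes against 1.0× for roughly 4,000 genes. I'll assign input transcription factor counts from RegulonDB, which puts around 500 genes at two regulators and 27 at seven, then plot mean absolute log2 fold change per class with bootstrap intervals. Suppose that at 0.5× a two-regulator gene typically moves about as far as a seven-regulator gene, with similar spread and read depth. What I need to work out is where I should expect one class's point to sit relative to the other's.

Each point is an average of absolute estimated fold changes, so it responds to both real expression shifts and measurement noise. Taking absolute values turns noise into a positive floor, which could lift a poorly measured class even without any biological difference. Here the classes have similar spread and read depth, so that floor should be about the same for both.

Unequal class size might also seem able to create a trend. However, the expected value of a sample mean does not depend on how many genes enter it. Having 27 genes instead of 500 increases the standard error by roughly the square root of 500/27, or 4.3-fold, without pushing the mean systematically up or down. Because absolute changes are right-skewed, the small class will fall slightly below its expectation a little more often than above it, but this is minor beside its uncertainty. Genes sharing an operon further reduce precision, which resampling by operon would capture.

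The two points should therefore sit at about the same height at 0.5×, with the seven-regulator interval roughly four times wider and probably covering the two-regulator mean. A modest gap in either direction would be ordinary sampling scatter.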